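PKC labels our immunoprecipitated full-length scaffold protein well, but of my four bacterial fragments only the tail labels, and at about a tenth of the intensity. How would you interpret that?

My best bet is that the fragments have lost something PKC needs, such as a docking region or a properly folded domain. The tail may hold the real site and label inefficiently alone, or it may hold a minor site while the main one is misfolded or split elsewhere. I wouldn't map within it yet, or rule out the three negative regions.

Two other explanations deserve a check. Another kinase may come down in the immunoprecipitate and do much of the labeling, which is common with scaffolds. Alternatively, a binding partner or priming phosphorylation that bacteria can't supply may make the protein a better substrate.

I'd work through it in this order.

1. Compare signal per mole of intact substrate on the same gel, using a short reaction of five to ten minutes. Bacterial tails are often clipped, so the tenfold gap could partly reflect loading.

2. Incubate the immunoprecipitate without added PKC, and with PKC plus about 1 µM bisindolylmaleimide I. Labeling that persists in both points to another kinase. Include a mock immunoprecipitate with PKC, which autophosphorylates at around 80 kDa for many isoforms.

3. Wash one sample with 0.5 M NaCl, and treat another with lambda phosphatase, washing it out before the reaction. Loss after salt suggests a partner or associated kinase, while loss after phosphatase suggests priming.

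4. Make the full-length protein without its tail and assay it alongside wild type. This is the most informative experiment, so start the cloning now. If labeling stays, the main sites are elsewhere. If it disappears, the tail supplies either the sites or the docking surface, and alanine mutants will distinguish those.

If the sites lie elsewhere or the results are mixed, send full-length protein treated with cold ATP, with and without PKC, for mass spectrometry. Ask for a second protease, because trypsin often cuts the basic sequences around PKC sites into pieces too small to identify. If coverage is still poor, retest the negative fragments, especially any poorly soluble ones, as nested pieces of about 120 residues around conserved predicted sites, including those inside folded domains. A shorter piece can label well when misfolding hides the site in its parent, though it can also expose normally buried residues. Confirm any candidate by mutating it in the full-length protein.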